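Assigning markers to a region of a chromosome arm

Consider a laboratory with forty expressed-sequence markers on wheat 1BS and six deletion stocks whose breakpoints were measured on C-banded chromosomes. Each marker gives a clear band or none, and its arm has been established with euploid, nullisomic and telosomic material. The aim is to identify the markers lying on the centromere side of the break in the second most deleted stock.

Position is inferred from agreement across the series. It is tempting to read the chosen stock alone, but banding does not reveal everything a chromosome contains. The wheat line 4AL-13, for example, retains subtelomeric material far beyond its nominal break.

Score the chosen stock together with the four less deleted ones, and interpret each marker as follows.

| Chosen stock | Less deleted stocks | Interpretation |
|---|---|---|
| Present | All present | The marker is proximal. |
| Absent | Consistent with one position | The marker is distal. |
| Present | Some or all absent | The placement is in doubt. |

Retest a doubtful marker that stands alone. Where several share a pattern, try changing the order of the stocks, because published fraction lengths can put neighbouring breaks the wrong way round. Adopt the order that best makes each stock's markers a subset of the next stock's. A group that still conflicts indicates a rearrangement, such as a reattached distal fragment. Give it a separate bin and locate it from the other stocks. Confirm placements against an independent map or assembly before using them to flank a gene.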